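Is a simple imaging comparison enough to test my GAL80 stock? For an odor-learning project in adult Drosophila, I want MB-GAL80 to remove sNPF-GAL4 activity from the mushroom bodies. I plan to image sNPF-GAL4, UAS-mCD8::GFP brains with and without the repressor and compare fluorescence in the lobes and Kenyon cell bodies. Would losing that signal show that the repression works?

Yes. This comparison fails when there is hardly any signal to remove. That happens in the s-LNv and LNd clock neurons, which at least one sNPF-GAL4 line seldom labels despite their reported sNPF content. Those cells look dark with or without a repressor, so you would have to test it against a driver that marks them reliably.

Your target is the mushroom bodies, which that same line labels consistently. You can run the usual comparison.

1. Set up crosses giving flies with the driver and reporter, with and without MB-GAL80. Use siblings if possible, and keep the driver and reporter copy numbers equal.
2. Raise both groups at the temperature planned for the learning assays. Collect adults of the same age and sex.
3. Dissect and fix the groups in parallel. Stain for GFP and a neuropil marker such as nc82, so that you can find the lobes when they lack GFP.
4. Set the laser power and gain on brains without GAL80, keeping the lobes just below saturation. Use those settings throughout.
5. Collect stacks through the lobes, calyx and Kenyon cell bodies.
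6. With genotypes hidden, outline the lobes in the neuropil channel and measure background-subtracted GFP. Inspect the cell bodies for remaining label, and treat each brain as one replicate.
7. Look at labeled neurons outside the mushroom bodies. Their persistence shows that the driver and reporter are present and that the stain worked in the GAL80 group.

Bright mushroom bodies in the controls and dark ones with MB-GAL80 are direct evidence that this driver is repressed there. If some lobes keep part of their signal, report the repression as partial. Go ahead with your two genotypes, and move on to the learning assays once the mushroom body signal is gone.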